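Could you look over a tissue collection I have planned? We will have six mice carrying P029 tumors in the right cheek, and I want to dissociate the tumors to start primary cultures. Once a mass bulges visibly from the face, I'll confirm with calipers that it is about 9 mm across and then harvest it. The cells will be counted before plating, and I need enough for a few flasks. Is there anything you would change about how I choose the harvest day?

A cheek caliper reading comes from closing the jaws across the skin and whatever lies beneath it. That matters when a small reading is treated as a true starting volume. In irradiated P029 cheek tumors tracked by a single person with the earlier figures in view, about 100 mm³ often means next to nothing on CT, and only around 60% of a CT volume change shows up. Enrolling mice on such numbers calls for a blinded comparison with tumor-free cheeks, and fold-change calls for imaging.

You, however, are waiting for a mass you can plainly see. The reading only schedules the harvest, and the cell count will tell you what you have. No baseline or growth ratio depends on it.

Inspect the mice daily once swelling appears, and confirm the diameter with calipers. Collect at about 9 mm, or sooner if eating, weight or your welfare limits require it. Trim away muscle and necrotic tissue, dissociate the remainder, and seed by viable cell count. Go ahead with your harvest rule unchanged.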